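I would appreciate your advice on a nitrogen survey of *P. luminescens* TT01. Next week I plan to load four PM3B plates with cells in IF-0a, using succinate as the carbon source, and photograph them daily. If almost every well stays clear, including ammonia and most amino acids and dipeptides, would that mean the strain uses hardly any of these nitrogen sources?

Normally clear wells are scored as unused, but *Photorhabdus* respires poorly in IF-0a, so usable compounds could stay clear too. Blank ammonia is expected, since it doesn't use inorganic nitrogen in these assays. Compare IF-0a with ammonium-free modified M9 at matched supplements and cell density. As your first remedy, run PM3B at 28°C in the complete mix: 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄, 0.1 mM CaCl₂, pH 6.8, 1× Dye A and 20 mM D-mannose. Score the organic sources from that run.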